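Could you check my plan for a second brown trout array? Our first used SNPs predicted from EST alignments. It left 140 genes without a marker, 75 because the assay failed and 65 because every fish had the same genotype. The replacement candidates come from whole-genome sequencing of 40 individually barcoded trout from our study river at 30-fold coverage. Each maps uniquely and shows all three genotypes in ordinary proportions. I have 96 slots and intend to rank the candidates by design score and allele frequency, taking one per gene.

A hasty ranking that pushed the 65 monomorphic genes to the bottom would throw away good candidates. That penalty belongs to panels whose replacement SNPs come from the same transcript alignments as the originals. There, a few erroneous reads or one rare haplotype can support several predictions on a contig, so one invariant site casts doubt on the others.

Your replacements were called from deep genomic sequencing of individual fish in the population you will genotype. Their variation has been observed independently of the EST reads, so go ahead with your plan.

Pool the candidates from all 140 genes and keep those with allele frequencies that suit your analysis. Design the oligos against genomic sequence, using your variant calls to avoid polymorphisms beneath them. Where an earlier assay failed, stay clear of its oligo sites. Take the best candidate in each gene, rank these by design score and frequency, and order the top 96. Include several of the sequenced fish on the first plate to check that the genotype calls agree.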